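If the standard markers are in your stress granule pellet, you naturally assume that the granules arrived whole. In mildly heated yeast, however, those markers can pellet while another protein that forms foci does not, probably because it comes loose during lysis. A sturdy marker cannot vouch for a delicate neighbour.

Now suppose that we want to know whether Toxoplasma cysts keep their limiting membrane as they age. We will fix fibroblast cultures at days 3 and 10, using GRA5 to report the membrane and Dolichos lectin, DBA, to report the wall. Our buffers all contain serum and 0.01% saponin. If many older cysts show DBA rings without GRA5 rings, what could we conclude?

Again we would be trusting an absence because something tougher survived the processing. The wall is our pellet marker, GRA5 the delicate neighbour, and detergent our lysis. We might announce that old cysts shed their membrane, or draw GRA5 inward, when we had washed the protein away.

Neither conclusion would be justified. Cysts become more sensitive to detergent with age, so identical staining is no safeguard, and continuous saponin can strip mature ones even at this dose. Give sister coverslips just 10 minutes of 0.01% saponin, then leave detergent out of everything. If the rings are preserved, suspect extraction. And keep your continuously treated coverslips at both ages, because after the short pulse DBA won't reveal a wall between days 1 and 3.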